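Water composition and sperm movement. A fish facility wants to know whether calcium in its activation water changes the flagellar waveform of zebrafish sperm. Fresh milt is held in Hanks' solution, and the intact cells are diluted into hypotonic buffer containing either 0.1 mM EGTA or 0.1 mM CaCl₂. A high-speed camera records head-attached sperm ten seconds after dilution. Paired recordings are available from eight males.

The natural first move is to compare the recordings directly, and here that is correct.

Calcium comparisons need extra preparation when sperm have been demembranated and depend on ATP supplied in the bath. In that setting, more ATP produces faster beating in fewer cells, especially in high calcium, so ATP must be titrated in the calcium condition. These cells retain their membranes and supply their own ATP. There is no reactivation mixture to adjust.

Proceed with the analysis. Select cells with freely moving flagella and trace at least five frames covering one beat. For each flagellum, pool the tangent angles and fit θ(s) = κs + b, where s is arc length. Take |κ| as asymmetry. Check that residuals oscillate evenly around zero, and analyze regions separately if they are skewed.

Average within each male and condition, then compare the paired values and report the motile fractions. Interpret any difference as an effect of external calcium, because the bath does not directly set the concentration around the axoneme.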